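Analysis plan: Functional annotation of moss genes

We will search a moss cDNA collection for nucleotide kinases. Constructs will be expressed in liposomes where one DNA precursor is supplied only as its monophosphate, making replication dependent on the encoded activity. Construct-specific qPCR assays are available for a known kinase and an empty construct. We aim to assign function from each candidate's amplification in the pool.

Nucleotides can pass between liposomes despite their charge, so amplification alone could credit inactive genes. We will therefore start with 30 mol% cholesterol to improve retention. Separately encapsulated controls will be incubated alone and mixed 1:1 after any freeze-thawing, with DNase outside. Amplification will be E^(Ct_start − Ct_end), for per-cycle factor E. Increased empty-construct amplification upon mixing will indicate cross-feeding. Because protection is partial and evidence sparse, we will replicate with and without cholesterol, choosing the membrane that best separates the mixed controls with adequate DNA recovery.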